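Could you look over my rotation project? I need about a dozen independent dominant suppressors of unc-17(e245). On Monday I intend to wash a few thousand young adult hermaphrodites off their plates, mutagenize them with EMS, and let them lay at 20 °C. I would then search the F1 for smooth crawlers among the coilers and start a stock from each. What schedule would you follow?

Treating adults and picking their best-moving offspring is the obvious route, but most of the fertile animals you picked would produce only coilers. They are probably mosaics, with the suppressor in body tissue and absent from the germline. Candidates from parents treated at L1 to L3 nearly always transmit, so the change that matters is to start with young larvae.

1. On Monday, bleach your gravid adults instead of mutagenizing them. Rinse the eggs well and rock them overnight in M9 without food, so that the hatchlings arrest together at L1.

2. On Tuesday, put the larvae on seeded plates and grow them to L2 or L3. Judge the stage under the microscope, because unc-17 animals grow slowly. You can also treat at L1, but then allow for broods about a third smaller.

3. Wash the larvae off and incubate them in 0.05 M EMS for 4 hours with gentle mixing. Work in the fume hood with gloves, and inactivate the waste by your lab's procedure.

4. Rinse the worms several times and distribute them over many numbered plates. Sixty would be a reasonable start. Early treatment can give small clusters of siblings with the same mutation, so a dozen independent lines requires a dozen productive plates.

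5. Let the parents mature and lay, and search the F1 for smooth crawlers. Move each to a plate of its own, labeled with its source.

6. Score the F2. Most real suppressors will be heterozygous and give roughly three crawlers to each coiler, while a few will be homozygous already and give only crawlers. Discard any candidate that gives none.

7. Keep one transmitting line per source plate. If that leaves you short of twelve, run another round with freshly synchronized larvae.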